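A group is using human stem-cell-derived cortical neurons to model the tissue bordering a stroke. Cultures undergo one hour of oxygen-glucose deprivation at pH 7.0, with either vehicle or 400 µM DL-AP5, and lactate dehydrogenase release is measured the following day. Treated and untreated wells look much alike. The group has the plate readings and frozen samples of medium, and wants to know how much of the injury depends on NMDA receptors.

Begin with what produces the reading. Death can arise through NMDA receptors and, where it is expressed, through acid-sensing ion channel 1a (ASIC1a). As rough bookkeeping, observed protection equals NMDA injury prevented minus ASIC injury added. The simple comparison assumes that the second term is zero.

To see why it may not be, write ASIC activation as

I/Imax = 1/[1 + 10^(n(pH − pH50))].

Several hundred micromolar glutamate raises the half-activation point, pH50, by about 0.1 unit. With an illustrative n = 3, moving it from 6.72 to 6.82 lifts activation at pH 7.0 from about 0.13 to 0.22, or roughly 1.7-fold. At pH 6.0 both values approach one, so a check there would miss the effect.

Treatment can feed this pathway in two ways. The L-isomer in DL-AP5 itself potentiates ASIC1a. Blockers without that action can also raise extracellular glutamate severalfold during deprivation. The procedure must address both.

1. Replace the racemate with 50 µM D-AP5. For broader blockade, add 10 µM NBQX and, if metabotropic receptors matter, 10 µM LY341495. Avoid CGS19755, which also blocks glutamate's potentiation of ASIC1a.
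2. Match pH within 0.02 units after adding drugs, because the equation treats a 0.1-unit drop exactly like the potentiation.
3. Record steps from pH 7.4 to 7.0, over a minute apart, and confirm that ASIC blockade removes the current.
4. Compare death with vehicle and D-AP5, each with and without 100 ng/mL psalmotoxin-1 or ASIC1a knockout.
5. Subtract D-AP5 death from vehicle death in each background. Protection that emerges only under ASIC inhibition suggests a masked NMDA receptor contribution.
6. Assay glutamate in the medium from every arm, including the frozen samples.

The existing plates show only that DL-AP5 failed to protect. The evidence for this mechanism is narrow, and cancellation of protection by L-AP5 remains unproven, so test the separate isomers in these human cells.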